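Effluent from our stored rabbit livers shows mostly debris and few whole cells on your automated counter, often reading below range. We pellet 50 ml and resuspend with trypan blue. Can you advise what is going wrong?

Most likely you have too few intact cells for the counter's range, with fragile ones breaking up during preparation. Many automated counters need roughly 10,000 to 100,000 cells per ml for a dependable reading, so check the limit for your model. The quickest test is to examine the same suspension in a hemocytometer.

If you see whole cells but very few, concentrate the sample further. Resuspend the pellet in 100 to 200 µl, remembering that an equal volume of trypan blue halves the concentration. Mix the effluent just before taking your 50 ml, because hepatocytes settle quickly.

If you see mainly fragments and bare nuclei, suspect handling. Keep the effluent cold, process it within 30 minutes, and spin at 50 to 100 g for five minutes for hepatocytes, or about 300 g if you also want smaller cells. Use a low brake, aspirate rather than pour, and resuspend with a wide-bore tip. Count within three minutes of adding dye. Run a blank of buffer and dye too, since trypan blue precipitate looks like debris and can be removed with a 0.2 µm filter.

If you see plenty of whole cells that the counter misses, adjust the focus and size limits. Hepatocytes are roughly 20 to 30 µm across, and damaged or clumped ones may be rejected as irregular, so relax the roundness setting if available.

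On your next liver, let a fresh portion settle on ice for 20 to 30 minutes and compare its sediment with the spun pellet. More intact cells in the settled portion implicate the spin or resuspension. If both contain mostly debris, the liver is probably releasing blebs and fragments, which is common after cold storage. In that case, count manually where you can and measure LDH or AST in the supernatant, which captures injury even when cells have lysed.

If you sample only the first washout, also count perfusate after a few hours of recirculation. Severely injured rat livers can yield few intact hepatocytes until later in perfusion, though rabbits may differ.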